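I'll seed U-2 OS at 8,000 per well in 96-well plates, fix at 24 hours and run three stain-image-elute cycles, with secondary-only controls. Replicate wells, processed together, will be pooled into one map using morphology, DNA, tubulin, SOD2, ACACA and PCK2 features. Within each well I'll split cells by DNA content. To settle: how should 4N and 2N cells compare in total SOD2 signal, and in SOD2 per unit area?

The 4N cells should have clearly more total SOD2, roughly 1.5 to 2 times as much as the 2N cells, while SOD2 per unit area should be about the same or only slightly higher.

SOD2 is a mitochondrial matrix enzyme, and mitochondrial mass increases broadly in step with cell size through the cycle. The 4N group consists mostly of G2 cells, which have had longer to grow than the G1 cells making up the 2N group. The ratio will probably fall short of two because each gate includes cells of different ages. Dividing by area removes most of the size effect, although larger cells can also be a little thicker, which leaves somewhat more signal over each unit of footprint.

Could differences in staining, elution or imaging between wells create this pattern? They would have to act differently on 2N and 4N cells, yet both groups lie intermixed in the same well and receive the same antibody, elution and exposure. A well that stains 20% brighter raises both by that factor and leaves their ratio unchanged. Processing the wells together also limits shifts in the pooled map, and this comparison does not depend on map position anyway. The secondary-only controls will show the background and any carryover between cycles.

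I'll gate single cells on integrated DNA intensity, subtract background, and calculate the 4N to 2N ratio of medians in each well for both measures, treating wells as the replicates. Rounded mitotic cells, recognisable from DNA and tubulin, can be listed separately because their small footprint raises signal per area.

On the map, the 4N cells should sit towards the large, high-total-SOD2 end. With similar signal per area, that means bigger cells carrying proportionally more mitochondria, with no need to invoke specific induction of SOD2.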